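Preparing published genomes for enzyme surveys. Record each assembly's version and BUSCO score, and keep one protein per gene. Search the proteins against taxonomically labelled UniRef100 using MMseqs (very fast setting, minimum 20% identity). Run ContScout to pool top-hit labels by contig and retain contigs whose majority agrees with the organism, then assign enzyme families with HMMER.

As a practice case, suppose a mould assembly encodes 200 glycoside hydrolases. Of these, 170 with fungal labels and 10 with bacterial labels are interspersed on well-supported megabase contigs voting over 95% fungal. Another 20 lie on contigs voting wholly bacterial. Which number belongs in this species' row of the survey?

The count depends on which contigs survive, because ContScout keeps or removes each contig as a whole. The megabase contigs vote over 95% fungal and are retained with all their genes.

Could the screen discard enzymes that the mould acquired from bacteria by horizontal transfer? Such genes may well have bacterial top hits, but they would be lost only if their contig also failed the vote. Here the 10 bacterially labelled hydrolases are heavily outvoted by their fungal neighbours, so they stay. Their position on well-supported fungal contigs is good evidence that they belong to the mould, whether their labels reflect transfer or just an imprecise top hit.

The other 20 lie on contigs with no fungal votes at all, as expected for contaminating bacterial DNA, and they are removed before HMMER assigns families. That leaves the 170 with fungal labels plus the 10 interspersed among them, so this species' row should read 180 glycoside hydrolases.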